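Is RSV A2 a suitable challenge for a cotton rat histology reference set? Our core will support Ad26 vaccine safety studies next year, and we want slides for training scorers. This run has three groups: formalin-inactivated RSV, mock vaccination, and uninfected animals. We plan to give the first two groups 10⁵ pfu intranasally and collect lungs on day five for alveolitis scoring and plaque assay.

Yes, A2 suits this run. The reason people sometimes replace it is specific. Cotton rats that seroconvert to an A2-based Ad26 prefusion F vaccine almost never have culturable lung virus after A2 challenge, so the animals most wanted for a safety assessment are missing. Those studies get them by pairing a marginal vaccine dose with RSV B Wash 18537.

None of your three groups receives that vaccine. Mock-vaccinated cotton rats are readily infected by A2. Formalin-inactivated RSV induces antibodies that bind F but neutralize poorly, and following it with A2 is the classic way to demonstrate enhanced lung pathology in this species. You therefore have no shortage of informative animals to correct, and your uninfected group supplies the normal baseline.

Use the plaque assays to confirm that the challenge took, inflate and fix all lungs the same way, and code the slides before anyone reads them. Go ahead with 10⁵ pfu of A2 and the day-five collection.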